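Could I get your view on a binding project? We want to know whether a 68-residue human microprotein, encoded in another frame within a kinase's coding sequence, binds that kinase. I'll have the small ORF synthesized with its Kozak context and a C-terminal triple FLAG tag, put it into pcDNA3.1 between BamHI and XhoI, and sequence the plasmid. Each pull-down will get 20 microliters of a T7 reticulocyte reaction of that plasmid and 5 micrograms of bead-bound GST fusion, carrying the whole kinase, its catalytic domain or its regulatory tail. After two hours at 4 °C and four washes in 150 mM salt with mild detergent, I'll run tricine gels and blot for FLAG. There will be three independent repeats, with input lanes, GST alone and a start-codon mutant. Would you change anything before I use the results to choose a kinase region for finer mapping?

Most of this should work as it stands. pcDNA3.1 has a T7 promoter upstream of your insert, tricine gels suit a product of roughly 10 kDa, and GST alone will reveal sticking to the tag or beads. The overlapping kinase frame is no real concern, since anything translated from it would lack FLAG, and the start-codon mutant will help identify your band. Globin may distort the input lanes, but most of it will wash out of the pull-downs.

The step I wouldn't take for granted is making enough microprotein. You are keeping its own Kozak context, and a start site buried in another coding sequence is constrained by the kinase's codons. It may well be weak, or not even an AUG. Reticulocyte reactions give modest amounts even from good templates, and a pull-down often retains only a few percent of the input. With poor initiation, you could see a faint input band while real binding falls below detection. You might also detect binding to the whole kinase but miss a weaker signal from the fragment you need to map. Sequencing and three repeats would not prevent either outcome. Without seeing the sequence I can't say how likely this is, but the native context offers you nothing here, because you are asking whether the protein binds, however efficiently it is made in cells.

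Four washes could also lose a fleeting interaction, although your conditions are mild and I wouldn't relax them in advance. The whole kinase gives you a reference for interpreting the fragments, and if it alone binds, the site may span both or depend on their arrangement.

When you order the insert, replace the native start context with GCCACCATG, leaving the second codon unchanged, and build the start-codon mutant on that same backbone. Then run the pull-downs as you describe and map whichever region reproducibly binds above GST alone.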